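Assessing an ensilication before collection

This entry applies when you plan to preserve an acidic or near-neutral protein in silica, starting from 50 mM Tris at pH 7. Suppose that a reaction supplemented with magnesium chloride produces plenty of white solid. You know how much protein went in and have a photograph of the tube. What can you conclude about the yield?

1. Leave the yield unreported for now. Magnesium can increase precipitate without capturing most of the protein, and Tris alone can give essentially no filterable powder.
2. Run small reactions in Tris and in 50 mM glycine at pH 7.4, because glycine can achieve almost full capture where Tris fails.
3. Centrifuge, wash and assay both liquids against buffer-matched standards. Subtracting their protein from the input estimates capture.
4. Retain Tris if the protein is captured and released intact. Otherwise, adopt glycine once its liquids show little loss.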